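Five millimolar magnesium-ATP removes roughly two-thirds of the native TRPM6/TRPM7 ion current in mouse placental stem cells. Overexpressed versions of these channels are reported to resist it. The reason is unresolved, although native cells possibly contain a mixture of channel types.

Bacteria engineered to sense a chemical through the protein BjaR have a related difficulty. When they make a great deal of BjaR, it starts reporter transcription with no chemical present. Cutting its translation lowers this background and widens the response.

In each case, a protein supplied in quantity obeys its regulator less well. That is a shared pattern, and need not be a shared mechanism.

Exercise.

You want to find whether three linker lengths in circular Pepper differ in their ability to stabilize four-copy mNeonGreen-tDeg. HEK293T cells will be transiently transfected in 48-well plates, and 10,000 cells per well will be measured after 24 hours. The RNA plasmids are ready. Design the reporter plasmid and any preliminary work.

Solution. The designer must decide how much of a controlled protein to supply. Generous amounts tend to weaken control, so backgrounds rise and real differences contract. Degradation should suppress this reporter, as magnesium-ATP suppresses the channel, and Pepper should turn it on, as the chemical turns on BjaR. With surplus reporter, all three linkers could look equally mediocre.

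For tDeg, expression must fall inside a window, and calling a promoter moderate doesn't put it there. EFS gives bright Pepper-free cells and only about twofold activation in these conditions, probably because degradation cannot keep up. Nor is the weakest promoter best, since miniCMV gives about sixfold while UbC gives about tenfold.

Build the reporter under UbC, with a miniCMV version for comparison. Test each with and without standard circular Pepper at 24 hours, holding RNA expression comparable. Compare the linkers using the version that combines the highest ratio, a nearly dark control and a usable signal.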